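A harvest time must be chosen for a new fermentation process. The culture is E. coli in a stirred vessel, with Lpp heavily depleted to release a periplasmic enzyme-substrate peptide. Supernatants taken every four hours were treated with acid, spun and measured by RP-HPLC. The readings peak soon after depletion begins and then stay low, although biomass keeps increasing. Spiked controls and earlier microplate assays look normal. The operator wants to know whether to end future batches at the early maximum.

Remeasure the time course by heating untreated supernatant in SDS buffer and running Tricine gels with purified standards. Calculate g/L as intact-band micrograms over microliters of original supernatant, and choose the harvest time from that curve. As depletion takes hold, acid and HPLC can miss most of the product, probably because it sits in outer membrane vesicles. Normal spikes and microplate results do not exclude this. The mechanism is unconfirmed, so compare both assays on early, middle and late samples, returning to HPLC only if they agree. Verify that purification recovers the late product.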